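Three hours into a sludge test, a polymer may still be fully dissolved, passing the check for adsorption. Its later disappearance is then called biodegradation, although fragments probably stick to sludge or glass. Oxygen uptake can show far less consumption.

Bare carbon nanotubes likewise pass a heating check in oxygen. Once coated with polyamine, they probably burn early, and their lost weight is called coating. Nitrogen analysis gives less. In both cases, a reassuring control omits something that enlarges the real sample's total.

**Exercise.**

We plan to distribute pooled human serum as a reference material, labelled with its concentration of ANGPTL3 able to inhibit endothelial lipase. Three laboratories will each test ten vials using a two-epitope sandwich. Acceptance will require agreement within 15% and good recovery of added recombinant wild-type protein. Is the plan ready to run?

**Solution.** The method is broadly responsive, and its control is simpler than the sample. Such a control can pass while additional contributors inflate every result. Recombinant protein, mostly trimer, stands where the bare tubes stood. The uninvited contributor is full-length monomer, which appears to dominate serum and to lack inhibitory activity. All three laboratories could agree on a label more than twice the trimer content.

The plan needs an assay for trimers first. Capture and detect with portions of the same N-terminal monoclonal, leaving bound monomers invisible, and check the calibrator by mass photometry. Size-fractionated serum should give one early peak. Add a monomer spike, such as L124A, in a separate tube from the wild-type spike, and require that only wild type appreciably raises the signal. Correct for any ANGPTL3/8 cross-reactivity, then label the vials with trimer concentration.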